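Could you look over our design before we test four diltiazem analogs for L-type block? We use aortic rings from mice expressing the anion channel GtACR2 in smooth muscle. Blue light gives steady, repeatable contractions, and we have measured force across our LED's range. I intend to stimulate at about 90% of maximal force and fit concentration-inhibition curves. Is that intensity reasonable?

Yes, go ahead with it. Near-maximal stimulation causes trouble when the opsin conducts calcium and protons, as ChR2 does. Bright light can then apparently supply calcium that bypasses the blocked channels, while also shifting intracellular pH. Your GtACR2 conducts anions. It depolarizes smooth muscle by letting chloride out and offers calcium no route of its own, so you have no such reason to sacrifice force.

1. Hold irradiance and exposure time constant, and obtain a reproducible baseline plateau for each ring.
2. Add increasing concentrations of one analog, allowing each to equilibrate before you stimulate again.
3. Run vehicle rings in parallel to follow drift, with 1 µM nifedipine as the routine positive control.
4. Calculate inhibition as 1 − T(drug)/T(baseline), where T is plateau tension above rest. Correct for vehicle drift and fit the IC50.
5. Check that the analogs tolerate your blue light exposure.

Follow up active analogs with calcium current recordings, as you would after a KCl assay, because a drug can reduce force in several ways.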